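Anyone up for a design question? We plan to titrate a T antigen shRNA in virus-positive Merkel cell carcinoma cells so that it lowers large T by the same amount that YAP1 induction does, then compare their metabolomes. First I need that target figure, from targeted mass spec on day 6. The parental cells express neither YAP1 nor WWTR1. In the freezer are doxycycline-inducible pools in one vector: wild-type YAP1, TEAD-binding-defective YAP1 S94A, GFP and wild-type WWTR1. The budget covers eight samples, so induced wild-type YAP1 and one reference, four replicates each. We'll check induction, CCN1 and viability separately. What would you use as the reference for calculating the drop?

The target is one minus the ratio of large T in YAP1-induced cells to large T in the reference, so anything that lowers the reference shrinks the knockdown to be matched. If YAP1 takes large T from 100 units to 30, the drop is 70%. Against a reference that itself falls to 75, it appears to be 60%, and the shRNA would be tuned to leave a third too much protein.

Parental or uninduced cells omit six days of doxycycline and transgene expression. That is long enough for effects on mitochondrial translation and growth to accumulate, and these cannot be assumed small beside the effect sought. Uninduced YAP1 cells also carry a risk of leak: against an endogenous background of zero, even a few percent of full expression could be active. Induced WWTR1 drives much the same TEAD programme and could cancel most of the drop.

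S94A and GFP both match the vector and drug exposure. Interference by S94A with endogenous YAP1 or WWTR1 is ruled out because neither is expressed. However, S94A retains its WW domains and other binding surfaces, so it introduces an abundant, partly functional protein into cells that previously had none. Any effect on large T through those partners, or through residual TEAD binding, would be subtracted. That suits a measurement of the TEAD-dependent share, whereas the shRNA must reproduce the whole reduction caused by YAP1. If S94A is inert, it merely gives the same answer as GFP.

GFP imposes a somewhat different expression burden, and separate pools can differ at baseline. Yet a typical inducible transgene makes up a small fraction of cellular protein, and pools average over many integration sites, so both differences are probably modest. With an assumed replicate variation of 10 to 15%, four samples per arm give a relative standard error on the ratio of about 7 to 11%, adequate for a titration target. Failed induction and cell death are already being checked.

Use the GFP pool, given the same doxycycline treatment and harvested alongside on day 6.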